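The β-galactosidase stain is meant to identify senescent cells, which have stopped dividing. After exposure to the lysosome inhibitor bafilomycin, cells can remain senescent by other measures yet barely stain, probably because the enzyme that makes the colour is disrupted. A treatment that disables its own readout can look like a success.

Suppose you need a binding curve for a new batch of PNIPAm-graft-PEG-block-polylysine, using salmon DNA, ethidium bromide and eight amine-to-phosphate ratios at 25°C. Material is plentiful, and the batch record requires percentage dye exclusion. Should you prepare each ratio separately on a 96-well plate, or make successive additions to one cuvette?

Here too, the treatment can reach the readout: polymer corresponds to bafilomycin, and ethidium to the stain. Preliminary evidence shows that these copolymers can quench ethidium by about a quarter without DNA, so reaching the dye-only level can falsely suggest complete exclusion. Unlike the lost stain, this can be approximately corrected. Choose the plate, which has room for the necessary controls.

1. Give each ratio a DNA-free blank with identical polymer concentration, dye, buffer and incubation.
2. Read these blanks (P) alongside polyplexes (S), free DNA with dye (D) and dye alone (B).
3. Calculate relative fluorescence as 100 × (S − P)/(D − B), and subtract it from 100 to record exclusion.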